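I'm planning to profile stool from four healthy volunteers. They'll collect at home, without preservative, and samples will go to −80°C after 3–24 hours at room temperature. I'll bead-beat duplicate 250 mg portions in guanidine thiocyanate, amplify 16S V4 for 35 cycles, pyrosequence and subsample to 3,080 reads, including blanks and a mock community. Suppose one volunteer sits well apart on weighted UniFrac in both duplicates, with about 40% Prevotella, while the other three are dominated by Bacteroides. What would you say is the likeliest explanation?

Weighted UniFrac responds to abundant lineages, so 40% Prevotella would readily separate that sample, and 3,080 reads is ample to see it. Could the wait before freezing have caused it? A day at room temperature can shift proportions, particularly by letting facultative organisms such as Enterobacteriaceae grow, but it is very unlikely to turn Bacteroides-dominated stool into 40% Prevotella, an anaerobe. Agreement between duplicates argues against an extraction or PCR accident, and stool's high biomass swamps reagent contamination.

Most likely, this volunteer really has a Prevotella-rich gut community. That is a common healthy pattern, often associated with fibre-rich diets, though four people can't establish its cause.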